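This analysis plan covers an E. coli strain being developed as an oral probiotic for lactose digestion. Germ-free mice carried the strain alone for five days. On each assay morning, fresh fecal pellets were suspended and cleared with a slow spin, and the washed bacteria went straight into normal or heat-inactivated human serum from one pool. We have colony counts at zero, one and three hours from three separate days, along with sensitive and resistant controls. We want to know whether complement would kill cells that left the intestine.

We will analyze the counts as they stand. Serum killing can give false reassurance when bacteria are grown only in rich broth, because a strain that dies after LB may multiply after glucose minimal medium or life in the gut. These bacteria went from feces to serum without regrowth, so broth had no opportunity to change them. No additional culture condition is needed.

For each mouse, serum treatment and time, we will calculate F = CFU(t)/CFU(0), leaving values above one uncapped. A value below one means killing, a value near one means persistence, and a larger value means replication. Complement's contribution will be estimated as log₁₀(F in inactivated serum/F in normal serum). Plates without colonies will be reported as below the detection limit.

After confirming that the controls behaved as expected, we will show each day separately and base the conclusion on the highest survival in normal serum. Consistent killing will be reported as serum sensitivity of gut-derived cells, with the qualification that these mice had no competing microbiota.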